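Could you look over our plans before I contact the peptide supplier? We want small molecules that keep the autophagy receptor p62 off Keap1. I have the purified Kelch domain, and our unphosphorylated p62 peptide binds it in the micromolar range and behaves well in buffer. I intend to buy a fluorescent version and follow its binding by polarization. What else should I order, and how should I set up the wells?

Put the dye on an Nrf2 peptide and keep p62 unlabeled. Nrf2's high-affinity motif occupies the same Kelch pocket far more tightly. Labeled p62 would need enough protein to make inhibitors look weaker, and its present solubility may not survive labeling.

Choose Nrf2 fragment boundaries already shown to bind. Check that the labeled peptide dissolves, then titrate the Kelch domain to measure Kd. For half the tracer bound, set total protein to Kd plus half the total tracer concentration.

Next, titrate unlabeled p62 peptide to roughly twenty times its expected inhibition constant. Require a sigmoidal fall toward free-tracer polarization, which shows that the tracer reports on the site you care about. That peptide then becomes your positive control. Obtain its affinity by fitting the full competitive equilibrium, since IC50 overstates the inhibition constant.

Check affinities without labels, and revalidate concentrations in plates with DMSO. Finally, confirm hits by p62 pull-down. Expect that hits may also block Nrf2, and that compounds selective for p62 may escape this assay.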